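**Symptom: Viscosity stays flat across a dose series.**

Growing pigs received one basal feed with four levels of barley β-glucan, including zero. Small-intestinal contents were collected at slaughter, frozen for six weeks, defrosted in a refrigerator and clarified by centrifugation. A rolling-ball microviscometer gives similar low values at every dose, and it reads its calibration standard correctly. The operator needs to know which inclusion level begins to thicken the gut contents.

**Likely cause:** The six weeks in the freezer are the clue. Frozen and gently thawed digesta can show almost no β-glucan effect, even at high doses. The polymer probably clumps and stays undissolved, although this is unproven.

**Remedy:**

1. Spin mixed, thawed digesta at 12,000 × g for 10 minutes and divide the liquid between two tubes.
2. Cap one tightly, hold it at 80°C for 10 minutes, then mix and cool it. Do this at every dose, including zero, because heat alone can about double control viscosity.
3. Read both tubes at one temperature, matching shear rates as closely as possible. Have a wider capillary ready, since increases can exceed a hundredfold.
4. Report both series. The effect at each dose is its heated value minus the heated zero-dose value.

**Confirmation:** Add lichenase to a heated, cooled aliquot. A drop toward the control value points to β-glucan.

**Caution:** The heated curve describes thickening that can be recovered from storage. Locating the threshold dose in the living pig calls for fresh, unheated contents.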